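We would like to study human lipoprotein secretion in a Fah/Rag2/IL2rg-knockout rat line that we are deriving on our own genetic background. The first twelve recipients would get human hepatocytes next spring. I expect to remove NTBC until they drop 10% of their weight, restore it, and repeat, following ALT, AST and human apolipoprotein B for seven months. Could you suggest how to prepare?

Change the cycling first. Complete withdrawal with your trigger leaves roughly one human-grafted FRG rat in three alive at five months. Weight may warn too late: in moribund rats it seems disconnected from enzyme elevations, to a degree still unmeasured.

Plan on intraperitoneal retrorsine, 30 mg/kg, on day −14. From day −7, supply water containing 0.2 mg/L NTBC for seven days, then 5 mg/L for four, repeatedly. Infuse 2.5 million hepatocytes intraportally on day 0. This combination carries most recipients through five months, although we can't say which part does how much.

It is established in just one line, so yours needs its own check. Put a few untransplanted animals through two months of the water schedule, with daily weighing, ALT and AST at each changeover, and humane rescue rules. Shorten the low phase to five days if any need early rescue. Should weight follow the enzymes, try a low-dose weight trigger alongside. Otherwise keep to fixed dates.

Start that pilot now, and transplant once it produces injury without emergency rescues.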